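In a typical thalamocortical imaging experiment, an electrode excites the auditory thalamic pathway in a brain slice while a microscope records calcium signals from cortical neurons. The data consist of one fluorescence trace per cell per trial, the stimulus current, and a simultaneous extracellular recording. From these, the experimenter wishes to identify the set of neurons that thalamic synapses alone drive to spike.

Suppress recurrent activity while holding the stimulus strong. The reason follows from what is measured.

At current I, slow calcium signals report the union of D(I), the directly driven cells, and N(I), those fired by network UP states. Let U be the current that ignites UP states, and S the current that recruits substantial direct spiking.

Isolating D by current alone requires S ≤ I < U. In auditory slices U often lies below S, so no such current exists.

We must therefore move U. High-divalent ACSF (about 4 mM CaCl₂ and 4.2 mM MgCl₂, lacking phosphate and sulfate) raises it to U′. Choose U < I < U′, meaning that bursts occur reliably in normal solution and disappear in high divalents. Require an unchanged early field potential as evidence that the input survived. Then average at least nine burst-free trials in high divalents and select cells exceeding three baseline standard deviations.

This only approximates D, because spike thresholds also rise and polysynaptic responses may survive, so verify timing by patching. The premise U < S is lightly documented and deserves an intensity series.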